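A spinal cord section from a mouse making a long proline-arginine protein can look blank with antibodies to either the protein or its attached tag. Denatured extracts nevertheless contain it. Both stains need an accessible target, which its folding possibly denies them.

Agreement can also create a false presence. Several antibodies may light up one incorrect band on a blot, probably because they were raised against overlapping regions and share a cross-reaction. In both examples, one fault can deceive every test.

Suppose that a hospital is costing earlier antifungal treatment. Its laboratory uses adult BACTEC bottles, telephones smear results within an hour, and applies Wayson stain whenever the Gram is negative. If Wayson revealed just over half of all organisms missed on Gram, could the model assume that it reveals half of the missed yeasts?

The assumption applies an average to a backup test that resembles the first. Such backups do worst on cases that strike the common weakness. The stains, like the paired antibodies, have a joint requirement: cells in the sampled drop, which sparse or clumped yeasts may not meet. The model would overstate early treatment.

Wayson recovers most missed Gram-negative bacteria but only about a fifth of missed yeasts, on single-centre evidence. Yeasts, mostly Candida albicans, thus form about half of the isolates escaping both stains. Using subculture as the reference, enter separate Gram miss rates and Wayson rescue rates for each group, calculating rescue as Wayson-only detections divided by all that group's Gram misses.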